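Anyone growing airway cells would assume that normal shape and markers mean a usable culture. Yet pig cells expanded for many passages in ambient oxygen pass those checks and almost always fall apart on differentiation, for unknown reasons. Lowering oxygen at that point doesn't save them. It has to be low during expansion.

Protein designers can be similarly reassured by a helical bundle that resists heat but barely binds its target. A crosslink far from the binding motif can help greatly, possibly by realigning the helices. I see no common mechanism, but in each case an easy test is passed while a harder requirement goes unmet.

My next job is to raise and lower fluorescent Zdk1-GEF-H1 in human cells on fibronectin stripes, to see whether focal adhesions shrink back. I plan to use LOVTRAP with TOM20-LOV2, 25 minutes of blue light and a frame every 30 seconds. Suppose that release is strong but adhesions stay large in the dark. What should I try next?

I would be judging a round trip by its outward leg. Strong release is my normal marker or high melting point, and recapture is my differentiation or binding. I could easily conclude that adhesions remember, when GEF-H1 had never been withdrawn. A faster LOV2 would be unlikely to help, as reversion already takes only tens of seconds.

Neither reading supplies the repair, which is particular to this tool. The plain anchor recaptures this cargo poorly, probably because it tends to aggregate. So I'll look for clumps and rebuild it with moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. I'll image that tag last, since exciting it activates LOV2.

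I'll use dim light, step it down over 10 minutes, and allow about 33 minutes of darkness. Expecting only about half the cells to recover even so, I'll record sixty to keep roughly thirty, assess adhesions only where cargo returns to mitochondria, and state how many I dropped.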